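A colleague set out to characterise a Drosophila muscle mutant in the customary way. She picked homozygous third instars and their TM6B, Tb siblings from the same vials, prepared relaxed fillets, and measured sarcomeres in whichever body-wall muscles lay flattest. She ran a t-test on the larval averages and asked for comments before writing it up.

This test cannot yet isolate the mutation's effect. Third instars vary in size, and larger ones generally have longer sarcomeres. Her controls also carry Tubby, which shortens them. She should repeat with similarly sized non-Tubby controls, image VL3 throughout, and measure each fibre's total length. Only fibres within a preset common range, such as 400–500 µm, should enter each larva's average. Experience with the size effect differs between labs, so she should plot both lengths in a pilot. She should also test crawling, because diminished contraction alone can lengthen sarcomeres.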